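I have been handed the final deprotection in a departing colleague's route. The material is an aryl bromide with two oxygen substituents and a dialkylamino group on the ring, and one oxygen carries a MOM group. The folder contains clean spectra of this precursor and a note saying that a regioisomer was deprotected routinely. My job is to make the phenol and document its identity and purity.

Before borrowing the isomer's conditions, I need to see where bromine sits once the MOM group is gone. In the isomer it is meta to hydroxyl. In mine it is para to hydroxyl and ortho to the amine, so both donors favor protonation at that very carbon. The earlier success tells me little.

My reflex would be HCl in methanol. But if chloride takes bromine from the protonated ring, I have a debrominated arene sitting in a chlorinating mixture, and some can become an aryl chloride I may struggle to separate. Adjusting time or temperature leaves that pathway available. I should change the counterion first. In HBr, departing bromine becomes Br₂, and rehalogenation can return the compound I want.

That also means checking that my precursor is not a hydrochloride, and leaving out anisole or similar scavengers that could keep the bromine.

I will make a roughly 0.1 M solution in dry methanol and chill it to −60 °C. Acetyl bromide goes in slowly, because generating HBr releases heat, at 0.30 mL per mmol, or about 4 equivalents. I will stir for 30 minutes in the bath and about 12 hours at room temperature, confirm conversion, and remove the volatiles under vacuum. That gives the hydrobromide without an aqueous workup.

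A tidy aromatic splitting pattern will not exclude the chloride, so the crude goes to LC-MS. I want the 1:1 bromine pair, no 3:1 pair 44 units below its ⁷⁹Br peak, and no halogen-free ion 78 below. I will calculate yield only after elemental or halide analysis, because the aniline may also hold HBr.

The mechanism is only a proposal, with a single vulnerable compound behind it. I will take a small portion through all of this before committing the rest.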